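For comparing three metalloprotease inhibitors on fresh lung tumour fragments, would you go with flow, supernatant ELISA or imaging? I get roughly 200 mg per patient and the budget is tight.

I'd go with supernatant ELISA, assuming you want to know which inhibitor best blocks shedding. It's cheap, leaves the tissue available and avoids digestion, which can itself strip the surface proteins you care about.

From 200 mg, cut 1 to 2 mm fragments, avoiding necrosis, and mix them across 12 wells at about 15 mg each. That gives vehicle and three inhibitors in triplicate, with a little left for baseline histology. Rest them for an hour, wash, then culture in 300 to 500 µL for 18 to 24 hours with matched DMSO at 0.1% or less. Use one concentration per drug, chosen from a cell line titration, typically 1 to 10 µM.

Spin and freeze the supernatants, then assay them together using an antibody pair kit for your substrate. Soluble TNFR1 is a reasonable general readout for ADAM17. Check dilutions on the first patient, normalise to tissue weight and compare against each patient's own vehicle, aiming for six or more patients. Add an LDH assay, since toxicity can distort release in either direction.

Flow is better if you need to know which cells retain the protein, but you'd have to pool replicates. Imaging is better for location, or for matrix-degrading MMP activity by in situ zymography. Fix or freeze the fragments afterwards, and you can image just the winning inhibitor later.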